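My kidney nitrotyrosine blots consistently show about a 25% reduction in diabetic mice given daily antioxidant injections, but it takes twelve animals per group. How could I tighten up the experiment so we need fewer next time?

First find out whether the scatter comes from the mice or the blots. Needing twelve per group for a 25% change is quite normal, and implies an SD of about 21% of the untreated mean. Getting to eight at 80% power means bringing that down to about 16%. Take four to six stored kidneys, make two independent lysates from each, and run them on two gels to see how much variation comes from animal, preparation and blot.

If the blots dominate, run every sample on two or three gels with the groups balanced across them and a pooled reference on each. Use a dilution series to confirm you're in the linear range, and normalize to total protein. Include a no-primary control too, because an anti-mouse secondary detects endogenous IgG at 50 and 25 kDa, and diabetic kidneys can accumulate it. That could add noise or even account for part of your reduction. A rabbit or directly conjugated primary avoids the problem.

If preparation dominates, perfuse with cold PBS, dissect cortex consistently, and pulverize the frozen tissue before taking an aliquot, since varying amounts of blood and medulla change the signal.

If the mice dominate, extra gels won't help much. Set a glucose entry range in advance, match age, sex and diabetes duration, and randomize within glucose and weight strata, spreading treatments across cages. Including pretreatment glucose as a covariate can recover more power, but avoid terminal glucose, which treatment might affect. You can also keep the nondiabetic group smaller if it only confirms that the model worked.

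Harvest at a fixed interval after the last injection, alternating between groups. Nitrotyrosine can rebound between doses of a short-acting antioxidant, so if you now collect the next day, an earlier harvest might give a larger effect. That may not hold in diabetic kidney, so pilot 30 minutes, a few hours and 24 hours against matched vehicle controls. Report the interval, since an early drop doesn't show lasting suppression.

Should the blot remain the limit, try isotope dilution LC-MS/MS for 3-nitrotyrosine on banked tissue, as it is more specific and quantitative. I'd only cut numbers once you've measured a lower SD or a larger effect. Eight or nine per group is a reasonable target, while six would require an SD of roughly 14% at your current effect size.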